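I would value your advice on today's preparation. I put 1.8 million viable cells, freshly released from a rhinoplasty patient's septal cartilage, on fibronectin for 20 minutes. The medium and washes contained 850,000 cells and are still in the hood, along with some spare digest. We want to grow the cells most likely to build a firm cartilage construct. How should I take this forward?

Keep both tubes, because they are your controls. Your counts imply that 950,000 cells attached, or 53%. Although that far exceeds joint cartilage rates or progenitor estimates, it is plausible for septum and does not indicate a purified stem cell population.

Today, count several microscope fields to make sure the missing cells really are on the dish. At 5,000 cells/cm², they require 190 cm², so use three T75s. Seed the wash cells and spare digest at that density too, saving samples for baseline staining.

At first passage, stain again. Expect comparable growth and widespread CD44 and CD90 in all three cultures, so neither will pick a winner.

Next, encapsulate each at the same passage in alginate for three weeks and compare glycosaminoglycan and histology. Add both type I and type II collagen, for which reports conflict, and test bone, fat and cartilage formation, which is uncertain for the wash cells.

Adherent cells have no proven matrix advantage, so default to unsorted digest. With so little evidence, and mixed results between labs, confirm that choice in several patients.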